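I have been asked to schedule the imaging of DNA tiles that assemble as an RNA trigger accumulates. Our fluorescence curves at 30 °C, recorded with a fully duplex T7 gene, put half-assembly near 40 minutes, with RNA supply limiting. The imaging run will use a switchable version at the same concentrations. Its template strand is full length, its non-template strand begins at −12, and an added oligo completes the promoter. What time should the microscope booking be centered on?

I can't carry over the 40 minutes, because this switch leaves a non-template nick at −12. That slows transcription and roughly doubles response times, so I'll provisionally center the booking on 80 minutes, with generous margins. To stay near the original schedule, I would make the non-template strand continuous and let the oligo complete a template strand ending at −12, which performs close to an intact promoter. The factor of two rests on limited, indirect evidence, so I'll time the actual switch beside the duplex before confirming the slot.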